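Anyone culturing rat brain cells might assume that IB4, a standard stain for microglia, marks all of these immune cells. In mixed cultures, I read, it favours round, activated ones and can lose branched ones in the background. A change of form can then pass for an increase in number.

Users of gene traps, which splice host RNA onto a fluorescent reporter, likewise trust primers aimed just beyond the intended junction. An alternative splice can remove that region while sparing fluorescence, and those transcripts go unfound. Both fields are advised to aim at something that every form presents, the protein Iba1 or the reporter's own coding sequence.

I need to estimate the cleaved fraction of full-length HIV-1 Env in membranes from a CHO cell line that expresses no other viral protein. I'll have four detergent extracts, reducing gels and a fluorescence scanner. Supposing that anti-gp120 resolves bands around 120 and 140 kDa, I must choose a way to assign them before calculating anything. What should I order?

I am sorting two states of one protein, and a reagent that recognises only one would make the mixture look pure. An anti-gp41 cocktail could be my IB4, with uncleaved gp160 escaping like the branched cells or the respliced RNA. On particles from 293T cells, such a cocktail can stain free gp41 brightly and miss gp160 near 140 kDa. In CHO membranes that is just a suspicion, but it would push my estimate too high. And since the cause is unknown, shared sequence alone won't guarantee a good probe.

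I'll provisionally call the upper band precursor and order 2F5, against the membrane-proximal external region, once I've checked my Env for its epitope. I'll use 2 µg/ml, with parental-cell membranes and a comparable load of known gp160 as controls. Even weak specific staining restricted to the upper band would support the assignment. I'll also order PNGase F, since complete digestion should give anti-gp120 products near 60 and 90 kDa if precursor is there. If these agree, I'll estimate lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals.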